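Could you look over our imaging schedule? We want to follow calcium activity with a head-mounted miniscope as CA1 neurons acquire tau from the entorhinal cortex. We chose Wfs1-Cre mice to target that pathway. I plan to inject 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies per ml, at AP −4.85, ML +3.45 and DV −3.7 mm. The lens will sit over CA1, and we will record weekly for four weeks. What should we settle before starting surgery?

Raise the injection to DV −3.3 mm. At your planned depth, expect tau in the dentate gyrus and less in the CA1 cells under your lens. Wfs1-Cre gives CA1-selective spread only from the dorsal site, so unchanged activity could simply mean that little tau arrived.

Before implanting lenses, try a Cre-dependent reporter at each depth, since the evidence behind these coordinates is sparse. Co-stain for Wfs1 and reelin, and adopt the placement whose axons end in CA1 stratum lacunosum while largely sparing the dentate molecular layer.

After the last recording, cut sagittal sections. Ask a colleague who has seen neither the traces nor the hippocampal staining to map each injection's center and lower limit. Keep ventral cases out of the dorsal group.

Confirm the destination by measuring tau-positive somata per unit area in both subfields, using twice the signal of negative neurons in the same image as your cutoff. CA1 should exceed the dentate.

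Finally, check for transgene RNA by in situ hybridization, because CA1 also expresses Wfs1 and stray virus could mimic transfer.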